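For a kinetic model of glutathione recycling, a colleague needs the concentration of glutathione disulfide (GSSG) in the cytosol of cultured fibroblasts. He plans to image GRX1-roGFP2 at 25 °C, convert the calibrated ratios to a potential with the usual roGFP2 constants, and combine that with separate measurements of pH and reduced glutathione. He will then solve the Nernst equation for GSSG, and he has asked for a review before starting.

The usual conversion takes −280 mV as the midpoint, but that is free roGFP2's value, and purified GRX1-roGFP2 titrates about 10 mV more negative. At fixed reduced glutathione and pH, calculated GSSG scales with exp(E/12.85), with E in mV. If the shift holds in cells, his model would receive roughly twice the true concentration.

The cause is unsettled. GRX1 might strain the fluorescent barrel, though that idea is untested. Incomplete equilibration, or GRX1 relaying oxidation from leftover oxygen, could instead bias the titration. He need not identify the mechanism, but bias does matter, because adopting a biased midpoint could add error.

He should titrate his fusion beside free roGFP2 in oxygen-free DTT redox buffers at pH 7.0, reading at 3 hours and later. If the midpoints change with time, starting state or fourfold stronger buffer, he should correct the assay. A persistent gap beyond the scatter supports the fusion's value without proving strain, while agreement supports a shared value. He should calculate GSSG from the resulting midpoint and report that midpoint and the pH with the model.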